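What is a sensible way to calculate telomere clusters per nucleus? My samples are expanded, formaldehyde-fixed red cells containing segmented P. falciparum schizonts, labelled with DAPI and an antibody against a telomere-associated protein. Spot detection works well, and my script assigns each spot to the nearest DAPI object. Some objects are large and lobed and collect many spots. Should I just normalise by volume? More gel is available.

Lobed objects commonly appear because schizont nuclei are packed closely enough for their DAPI signals to join. Each then collects spots from several nuclei, and dividing by volume will not recover the individual counts.

Stain fresh pieces to reveal the nuclear envelopes. After blocking, primary antibodies and washing, apply DyLight 488 NHS ester at 10 µg/mL in PBS with 3% bovine serum albumin, alongside DAPI and a secondary in another colour. Albumin during the dye incubation is the essential ingredient. Without it, even a blocked gel displays dense organelles instead of membrane outlines.

Allow 2.5 hours at room temperature with gentle agitation in the dark. Wash in PBS/Tween-20 three times, 10 minutes apiece, swell in water and image at 0.2–0.3 µm intervals. Subtract the NHS image from DAPI, make automatically thresholded surfaces and rerun your assignment.

The benefit has not been quantified, so try both diluents on one divided gel. Confirm that nuclei separate without splitting or losing their interiors before trusting the spot counts.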